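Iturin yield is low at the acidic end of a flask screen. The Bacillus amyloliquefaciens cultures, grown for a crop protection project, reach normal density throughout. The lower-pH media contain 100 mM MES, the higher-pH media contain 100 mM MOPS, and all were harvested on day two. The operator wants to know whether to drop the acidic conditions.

Rule out the buffer first. MES at this strength can remove most lipopeptide production in B. subtilis, and this layout cannot distinguish such suppression from a response to acidity. Whether your organism behaves likewise is unconfirmed, so grow it in each buffer at pH 6.5.

To correct the screen, use 100 mM MOPS as the sole buffer everywhere. Allow the additional drift and measure it. Assay at 12-hour intervals to 72 hours or beyond, since one harvest can miss either a late rise or an earlier maximum.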